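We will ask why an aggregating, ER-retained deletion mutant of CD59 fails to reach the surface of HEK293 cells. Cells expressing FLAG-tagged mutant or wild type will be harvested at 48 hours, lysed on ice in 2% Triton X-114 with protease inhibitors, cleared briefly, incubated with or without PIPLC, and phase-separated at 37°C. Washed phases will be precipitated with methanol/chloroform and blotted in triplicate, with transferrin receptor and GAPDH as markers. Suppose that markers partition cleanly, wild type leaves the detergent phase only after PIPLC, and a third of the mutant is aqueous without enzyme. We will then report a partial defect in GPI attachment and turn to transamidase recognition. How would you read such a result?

Phase separation reports how a protein, together with everything attached to it, interacts with detergent micelles. It reveals a GPI anchor only if the lipid is exposed and governs that interaction. Poor separation is an unlikely explanation here, given the clean markers, and the wild type shows that the enzyme works and that anchors survive handling. Proteolytic loss of the C terminus is also less likely with cold lysis and inhibitors, particularly if the aqueous band is full length.

Aggregation is harder to dismiss, because none of those controls shares it. Triton X-114 is mild, and a brief clearing spin can leave small aggregates and chaperone complexes in suspension. These could bury their anchors, or carry enough hydrophilic surface to remain aqueous. A mutant with completely normal GPI attachment could therefore give the proposed result, and the blot would hide the cause because SDS dissolves the complexes after partitioning.

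The detergent fraction is ambiguous too. A precursor missed by the transamidase retains its hydrophobic C-terminal signal and may enter that phase without an anchor. Resistance to PIPLC would not settle the matter, since ER forms can retain an inositol acyl chain that blocks cleavage. The aqueous third is thus neither a reliable count of unanchored molecules nor a minimum.

I would read the result as altered partitioning, with a substantial risk that aggregation is mimicking an attachment defect. I am confident that this experiment cannot separate the two, though a real defect remains possible. Before turning to the transamidase, add one direct test: label cells with tritiated ethanolamine, immunoprecipitate FLAG after full denaturation, and compare label per unit protein with wild type, including the mutant's aqueous pool. Comparable labelling would point towards misfolding and ER retention, whereas a clear deficit would justify studying attachment.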